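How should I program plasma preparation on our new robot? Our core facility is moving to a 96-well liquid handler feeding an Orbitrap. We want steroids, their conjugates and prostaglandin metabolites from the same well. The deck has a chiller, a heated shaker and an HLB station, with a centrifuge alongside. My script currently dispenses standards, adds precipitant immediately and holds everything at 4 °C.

Put that heated shaker to use before dispensing precipitant. In wells, just as in tubes, analytes attached to protein can end up in the pellet. Program an addition of proteinase K (0.4 mg/mL final) and calcium chloride (5 mM), followed by 15 minutes of shaking at 37 °C. These analytes generally tolerate brief warming, although parent prostaglandins need checking. Then add ZnSO4/methanol, centrifuge, and transfer supernatant to HLB at 25% methanol. Substituting phosphoric acid can cost you recovery. Supporting data are sparse, so include enzyme-free wells on your first plate.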